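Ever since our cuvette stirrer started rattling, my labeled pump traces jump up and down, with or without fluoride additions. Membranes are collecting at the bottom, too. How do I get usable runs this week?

The bar has probably stopped spinning properly, letting membranes settle and clumps drift through the beam. Try a new cuvette stir bar, seat the cuvette fully, and raise the speed slowly from zero, keeping the bar below the light path. Test with buffer first. If it still rattles, the drive probably needs repair.

Meanwhile, switch it off, remove the bar and mix by hand. Gently homogenize the membrane stock, then pipette the sample up and down after each addition and before each reading, avoiding bubbles. Read after a fixed delay, say 15 seconds, and treat buffer controls identically.

Before adding fluoride, check that five cycles of mixing and reading agree within about 1%. You'll lose the first seconds of kinetics, but endpoints and slow fluoride responses should be fine.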